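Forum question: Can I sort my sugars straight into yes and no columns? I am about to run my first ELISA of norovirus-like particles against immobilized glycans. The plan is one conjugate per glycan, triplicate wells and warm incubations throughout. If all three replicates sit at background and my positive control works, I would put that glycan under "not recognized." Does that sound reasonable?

Best answer: No, because your replicates all share one presentation and one temperature. Norovirus-like particles can bind a sugar attached to albumin while giving nothing with its polyacrylamide version. A few experiments also show weak binding at 4°C to sugars that are blank at 37°C.

Run every glycan on both carriers where available, without assuming either is better for your strain. Repeat the negatives at 4°C, and compare the pattern with binding to phenotyped saliva. Then rename your second column "no binding detected" and list the conjugates and temperatures beside each entry.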